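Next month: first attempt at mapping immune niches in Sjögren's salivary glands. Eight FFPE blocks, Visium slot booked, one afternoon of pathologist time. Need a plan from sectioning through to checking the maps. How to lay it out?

I'd check RNA quality now and save the pathologist for annotating the actual Visium sections.

1. This week, screen all blocks by H&E and DV200, aiming for at least 30%.
2. Choose a salivary single-cell reference containing epithelial, stromal and immune cells, including plasma cells.
3. Practice placement, then cut 5 µm sections, keeping neighbors for CD3, CD20 and CD21 staining. Balance clinical groups across slides.
4. Image, prepare libraries and sequence at least 25,000 read pairs per covered spot for standard Visium.
5. Have the pathologist mark foci, ducts, acini and fibrosis, blind to expression, allowing 20 minutes per case.
6. Run cell2location, then cluster neighborhood compositions into niches. Use marker scores if the reference fits poorly.
7. Check maps against annotations and stains, treating patients as your replicates. Outlines can miss whole infiltrates, so before calling an unmarked niche false, score its CD3 and CD20 staining blind, alongside marked foci and random areas.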